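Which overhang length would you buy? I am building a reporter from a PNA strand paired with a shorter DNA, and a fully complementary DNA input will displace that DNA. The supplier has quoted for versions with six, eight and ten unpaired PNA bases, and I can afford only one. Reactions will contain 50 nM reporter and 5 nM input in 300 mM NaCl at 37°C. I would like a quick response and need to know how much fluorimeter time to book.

Buy the ten-base version. The familiar plateau at six bases and 10⁶ M⁻¹s⁻¹ belongs to all-DNA systems. With a PNA toehold under your conditions, each extra base through ten gains up to about twofold, yet the rate constant only approaches 10⁵ M⁻¹s⁻¹. Estimate the wait for 90% signal as 2.3/(kR), where R is the reporter concentration. Your 50 nM gives roughly eight minutes at that optimistic rate, or 26 minutes at 3 × 10⁴ M⁻¹s⁻¹. Book at least an hour, since these estimates come from few sequences and your own trace must settle the timing.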